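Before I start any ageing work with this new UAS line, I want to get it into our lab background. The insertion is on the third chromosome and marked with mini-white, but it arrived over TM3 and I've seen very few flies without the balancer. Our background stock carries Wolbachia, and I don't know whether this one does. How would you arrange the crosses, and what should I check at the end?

Start by crossing virgins from your background stock to UAS/TM3 males. Wolbachia and mitochondria are maternally inherited, so the offspring get yours whatever the new line carries. I'm assuming your background is white mutant, since otherwise you'll need PCR to follow the insertion.

Collect virgin daughters with coloured eyes and no TM3 (check whether yours carries Sb, Ser or both), and cross them to background males. Repeat for six to ten generations, using 10 to 20 carrier females each time, because males don't recombine.

The scarcity of unbalanced flies suggests a harmful recessive on that chromosome, either a linked mutation, which backcrossing may remove, or the insertion itself. At the end, intercross carriers and look for about a quarter homozygotes, usually darker eyed, and test their fertility. If they're still rare or sickly, maintain the line by selecting coloured eyes, or use a balancer already in your background. Your experiments will generally need only one copy anyway.

Finally, confirm the insertion and Wolbachia by PCR, and check expression with a driver. Backcross that driver too, and include UAS-only and driver-only controls in the lifespans, all free of balancers. Keep the original stock until everything checks out.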